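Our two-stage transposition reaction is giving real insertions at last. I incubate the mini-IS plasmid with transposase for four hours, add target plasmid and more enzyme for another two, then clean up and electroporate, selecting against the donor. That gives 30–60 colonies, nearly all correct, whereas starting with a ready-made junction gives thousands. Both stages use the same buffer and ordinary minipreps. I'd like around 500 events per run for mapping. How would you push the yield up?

Junction formation looks limiting, so I'd work on stage one, starting with donor topology. If you only need target sites, simply use the ready-made junction.

1. Linearise the donor in the backbone before adding enzyme, leaving both ends and their flanks intact, and keep the target supercoiled. Minipreps are mostly supercoiled, which can suppress end joining even when it helps the same enzyme integrate. This may not hold for your transposase, so run supercoiled and nicked donor alongside.
2. Optimise that stage's buffer separately, trying 5 to 10 mM Mg against 1 to 5 mM Mn. Exchange it before adding target, since Mn can alter site choice.
3. Try a threefold enzyme titration and an overnight incubation.

Screen by junction qPCR with a no-enzyme control, then confirm the best condition by colony count.

Failing that, pool 10 to 15 reactions, concentrate them and spread them over several electroporations. Keep recovery to an hour to limit sibling colonies.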